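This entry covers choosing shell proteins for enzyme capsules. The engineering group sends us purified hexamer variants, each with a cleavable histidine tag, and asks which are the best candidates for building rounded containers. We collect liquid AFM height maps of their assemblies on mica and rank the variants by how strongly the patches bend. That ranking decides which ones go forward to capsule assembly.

A height map records a sheet's shape as its attachment to mica allows it, so direct adhesion can make a good candidate look flat.

1. Leave matching tags and linkers on all variants, because flexible cationic tethers permit bending.
2. Deposit at pH 6.5 without divalent cations, so that charged histidines provide the attachment.
3. If binding fails, try pH 6.0 first. Avoid ranking cleaved samples rescued with magnesium and heavy loading, which can conceal curvature.
4. Confirm the leading candidates in solution, since bending on mica does not establish that capsules will form.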